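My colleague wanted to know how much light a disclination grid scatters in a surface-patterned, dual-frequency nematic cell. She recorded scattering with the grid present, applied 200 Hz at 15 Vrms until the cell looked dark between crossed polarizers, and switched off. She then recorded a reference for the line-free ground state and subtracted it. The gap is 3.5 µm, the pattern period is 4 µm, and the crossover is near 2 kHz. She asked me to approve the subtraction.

The subtraction is valid only if the reference contains no grid, and this preparation does not ensure that. Darkness under voltage shows that the bulk director is upright. The network's structure can survive and partly return at zero field, in which case she subtracts some of the very signal she wants. Raising the voltage is no dependable remedy.

She should retake the reference after disrupting the lines with the strong director fluctuations that occur near crossover. After confirming the crossover at the measurement temperature, she can start with 8 Vrms and sweep from 6 kHz down to 1 kHz over tens of seconds. If lines survive, she should sweep more slowly or add a little voltage. She should then hold at 1 kHz until the cell is mostly vertical and line-free, switch off, and let it relax.

Before measuring, she should inspect the illuminated area without polarizers, because crossed polarizers can hide lines in so fine a pattern. Isolated domain boundaries may remain, but periodic patches disqualify the reference. The reset's reliability has not been quantified, so every repeat needs this check.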